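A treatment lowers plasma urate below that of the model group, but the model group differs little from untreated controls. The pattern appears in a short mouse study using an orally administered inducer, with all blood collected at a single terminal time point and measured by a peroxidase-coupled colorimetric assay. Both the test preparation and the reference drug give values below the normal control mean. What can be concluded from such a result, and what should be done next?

The preparation lowers measured plasma urate, but the study does not show that it corrects hyperuricemia, because none was demonstrated. Values below normal are plausible, since allopurinol and febuxostat lower urate in normal mice too. The reference result shows that a fall is detectable, but does not validate the model or imply a shared mechanism.

The likeliest explanations for the flat model are sampling after the peak and weak induction. If the inducer was oxonate alone, even large oral doses for one to three days can leave urate near baseline four hours after dosing in ICR mice. Results with oral oxonate vary between laboratories, so check your own regimen. Artificially high control values come next. Separately, the treatment effect could be partly analytical, because antioxidants such as ascorbate and polyphenols suppress peroxidase-coupled color formation.

I would proceed in this order:

1. Check the assay using leftover plasma. Spike treated and control samples with a known amount of urate. Lower recovery in treated plasma indicates interference, including any from metabolites. Confirm a subset by HPLC or LC-MS, and switch methods if they disagree.
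2. Standardize collection. Bleed live, anesthetized mice, chill the blood and separate it promptly. Mouse blood generates urate after collection, and a xanthine oxidase inhibitor can suppress this, exaggerating its apparent effect.
3. Pilot the induction. Sample at baseline and 1, 2 and 4 hours, with matched vehicle controls. If urate does not roughly double, try potassium oxonate at 250 to 300 mg/kg intraperitoneally, adding oral hypoxanthine at about 300 mg/kg if needed. To stay with gavage, try oxonate plus the urate precursor inosine at 1.5 g/kg each twice daily, or oxonate alone at 250 mg/kg daily for seven days, checking for kidney injury.
4. Repeat at the peak. Randomize about eight mice each to vehicle, model, allopurinol at 5 to 10 mg/kg and three test doses. Add uninduced mice given the preparation to test its effect on normal urate.
5. If the effect holds, measure liver xanthine oxidase activity and fractional urate excretion to distinguish reduced production from increased elimination.

Until then, report all groups and describe the finding as a preliminary reduction in measured plasma urate in mice without confirmed hyperuricemia.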